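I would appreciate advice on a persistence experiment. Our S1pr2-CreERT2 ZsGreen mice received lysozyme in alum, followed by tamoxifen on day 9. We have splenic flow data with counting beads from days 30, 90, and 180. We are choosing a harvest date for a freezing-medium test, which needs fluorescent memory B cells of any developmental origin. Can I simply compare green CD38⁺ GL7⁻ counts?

Yes. Trouble arises when green is read as germinal center-derived, since this driver also tags directly formed memory throughout the response, possibly half the labeled pool. Resolving that requires a division reporter, because isotype gates discard wanted cells and bait can enrich unwanted ones.

Your test accepts either origin, so both kinds count. Gate live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets, convert to cells per spleen using the beads, and choose the earliest date that yields enough. Evidence on the mixture varies among labs, so measure it yourself before making any later claim about ancestry.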